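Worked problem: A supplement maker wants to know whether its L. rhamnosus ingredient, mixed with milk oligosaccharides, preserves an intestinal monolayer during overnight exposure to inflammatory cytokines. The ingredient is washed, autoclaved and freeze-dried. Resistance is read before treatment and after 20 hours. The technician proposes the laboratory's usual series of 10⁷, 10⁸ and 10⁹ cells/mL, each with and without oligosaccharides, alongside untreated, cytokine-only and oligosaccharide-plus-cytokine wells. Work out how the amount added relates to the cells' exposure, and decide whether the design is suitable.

Run the usual series as proposed. To see why, write bacterial density as approximately N(t) = min(N₀ × 2^(t/d), K), where N₀ is the inoculum, d the doubling time and K the ceiling the medium supports.

For live lactobacilli, oligosaccharides can help a small N₀ approach K overnight, while a large N₀ gets there without help. That may partly explain why synergy in toxin assays can vanish above 10⁷ cfu/mL, and why live cultures are titrated under challenge from around 10⁵.

This ingredient has been autoclaved. Nothing divides, so the growth factor becomes one and N(t) = N₀. Exposure is simply the amount added, and there is no growth advantage for a large dose to erase. Moving down to 10⁵ would merely supply a hundredth of the lowest planned dose.

Calculate R = final resistance/baseline resistance for each well, then subtract the cytokine-only mean to obtain each treatment's benefit. Compare the mixture's benefit with the sum of its components' benefits across independent repeats. Killed cells may not protect at all, which this ordinary dose series will test.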